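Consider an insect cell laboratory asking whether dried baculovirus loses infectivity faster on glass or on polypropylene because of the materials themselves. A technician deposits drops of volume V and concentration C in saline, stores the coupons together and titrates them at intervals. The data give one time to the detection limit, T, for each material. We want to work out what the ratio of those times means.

Each drop leaves CV infectious units on its wetted footprint A, giving density D = CV/A. Write T = f(D, material), where T generally rises with D. Beading shrinks A on polypropylene, so identical drops change both arguments, and the ratio cannot isolate the material.

Fixing D requires equal doses on equal areas, or C = DA/V using photographed footprints. The latter leaves doses and drying times unequal, so report both. Because this dependence is extrapolated from other viruses on glass, also run D/10 on both surfaces to measure it.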